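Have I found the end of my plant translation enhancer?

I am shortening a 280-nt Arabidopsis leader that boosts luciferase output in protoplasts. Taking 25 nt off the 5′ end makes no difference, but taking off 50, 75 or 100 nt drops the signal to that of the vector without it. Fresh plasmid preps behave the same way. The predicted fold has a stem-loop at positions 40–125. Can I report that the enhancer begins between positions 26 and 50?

Best answer: Not yet. All three failures leave part of that stem-loop behind. Even if the loop is dispensable, its leftover strand could mispair with the real enhancer, and new preps would repeat the effect. Delete the whole structure by removing 130, 137 and 145 nt, then keep going through the next domain. If luciferase recovers, take your boundary from the shortest reproducibly active leader, regardless of the longer ones that failed. Nobody knows how often this happens. If every deeper cut stays inactive, your original reading stands.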